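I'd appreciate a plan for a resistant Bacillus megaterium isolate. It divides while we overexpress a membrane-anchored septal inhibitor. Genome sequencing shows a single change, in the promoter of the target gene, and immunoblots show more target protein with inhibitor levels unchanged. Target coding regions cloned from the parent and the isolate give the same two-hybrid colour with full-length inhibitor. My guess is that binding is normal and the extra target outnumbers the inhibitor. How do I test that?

Your reading is reasonable, so test dosage directly. Matching colours can hide lost recruitment when a substitution alters the target's transmembrane helix. Your change is in the promoter, so both clones encode the same protein, and retesting with an inhibitor fragment would add nothing.

Rebuild the promoter mutation in the parent and repair it in the isolate. Separately, express wild-type target at graded levels while holding inhibitor induction constant, measuring protein abundance and plating efficiency. If resistance follows the mutation and appears at comparable target levels, attribute it to increased dosage.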